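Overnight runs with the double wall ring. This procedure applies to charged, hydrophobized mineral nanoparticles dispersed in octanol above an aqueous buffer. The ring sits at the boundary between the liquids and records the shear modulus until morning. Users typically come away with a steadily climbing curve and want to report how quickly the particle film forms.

1. Stand dispersions overnight in dry, partly wet and saturated octanol, and dry octanol over buffer, matching the trough's material and depth. Track haze and supernatant concentration, because dissolved water can sink even particles the interface repels, inflating the modulus.
2. Do not rely on presaturation, which may hasten settling.
3. If water promotes settling, use dried oil and interpret only readings preceding appreciable deposition. Set that cutoff yourself, since existing evidence is indirect.
4. Compare pendant drop tension with a particle-free blank, because the ring cannot establish adsorption. Unchanged tension, haze and no plateau suggest sediment.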